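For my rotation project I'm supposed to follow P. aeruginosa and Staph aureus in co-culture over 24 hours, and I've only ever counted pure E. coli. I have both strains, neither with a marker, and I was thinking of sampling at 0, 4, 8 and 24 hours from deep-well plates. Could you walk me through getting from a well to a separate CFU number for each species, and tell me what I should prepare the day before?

You don't need markers. Make one dilution series per well and plate it on both mannitol salt agar (MSA) for S. aureus and Pseudomonas isolation agar or cetrimide agar for P. aeruginosa.

The day before, pour and dry both agars plus some LB plates, and start three overnights per species from separate colonies. Streak each strain on both selective agars to confirm that only the right one grows. Set out sterile PBS, 96-well dilution plates and breathable seals. Both organisms are BSL-2, so check your lab's handling rules.

On the day:

1. Wash the overnights into your test medium (TSB is common), and inoculate each species at an OD600 of about 0.01. The time zero counts will give you the true ratio.

2. Use 0.5 to 1 mL per 2 mL well, including both monocultures and a medium blank. Shake at 37 °C, with a separate plate for each time point so sampling doesn't disturb later ones.

3. Pipette each well vigorously before sampling, because Staph clumps and Pseudomonas sticks to the walls.

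4. Transfer 20 µL into 180 µL PBS, continuing to 10^-8 and changing tips at each step.

5. Spot 10 µL of every dilution in triplicate on both agars, including undiluted culture. Let the spots dry before inverting. Plate the monocultures on LB too, to check for losses on selective agar. If Pseudomonas falls short on isolation agar, try diluting in LB, since time in PBS can sensitize some strains to the triclosan in that agar.

6. Count Pseudomonas after about 16 to 18 hours at 37 °C, before colonies merge. Count Staph at 24 hours and again at 48, since Pseudomonas can select for slow, tiny colony variants.

7. Use spots with roughly 3 to 30 colonies. CFU/mL is the mean count times 100 times the dilution factor, so 15 colonies at 10^-5 is 1.5 × 10^8.

Don't be alarmed if Staph crashes between 8 and 24 hours, as Pseudomonas often kills it. Spread 100 µL undiluted on MSA at 24 hours, and report blanks as below 10 CFU/mL.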